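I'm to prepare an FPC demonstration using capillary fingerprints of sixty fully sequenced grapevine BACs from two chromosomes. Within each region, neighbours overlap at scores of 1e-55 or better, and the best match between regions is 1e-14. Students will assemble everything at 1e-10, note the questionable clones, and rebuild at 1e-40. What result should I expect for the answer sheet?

The obvious worry is that tightening will shatter real contigs, but their overlaps clear the new cutoff comfortably.

More interesting is that bands are being used to correct a decision made from bands. A check like that fails whenever the original error is persuasive enough to pass again. In full maps, chimeras from a stringent first build can outlast the DQer and 1e-60. There I would rank by questionable-clone fraction, start around 20%, and let independent anchors decide, verifying the pattern because it differs among labs.

That failure requires strong band sharing between unrelated clones. Here every clone's origin is known, and the strongest false link is only 1e-14. It qualifies at 1e-10 and cannot qualify at 1e-40. This is just the kind of join that stringency removes. I'll run the demonstration as written and put down one chimeric contig resolving into two correct ones.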